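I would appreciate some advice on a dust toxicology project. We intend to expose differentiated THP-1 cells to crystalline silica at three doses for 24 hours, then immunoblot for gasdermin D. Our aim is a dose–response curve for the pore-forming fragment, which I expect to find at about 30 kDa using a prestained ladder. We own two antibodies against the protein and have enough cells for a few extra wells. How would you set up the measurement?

A band appears wherever a piece of GSDMD carrying your antibody's epitope ends up in the gel, and different pieces can run very close together. This happens in THP-1 cells infected with mycobacteria. They give two bands at 30–32 kDa, both recognized by two different antibodies, and only the upper migrates with the pore-forming fragment. Your ladder and second antibody therefore can't settle a band's identity.

That pattern doesn't tell us whether silica gives one band or two, or in which order. I would start with the same reference and use your first blot to check.

1. Use your extra wells of differentiated THP-1 cells to make the reference. Add 100 ng/mL LPS for 4 hours, then 20 µM nigericin for 30 minutes, and lyse them as you will the samples.
2. Run it on a 12% Bis-Tris gel beside the three doses and matched unexposed cells. Include it on every gel, because positions can't be compared reliably between runs.
3. Find the band that runs level with the reference fragment. Go by alignment, even if that doesn't select the uppermost band.
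4. If there is one well-resolved band and it aligns, use ordinary densitometry. Subtract background on an unsaturated image and divide by the loading control.
5. If there are two, measure them individually. Call the aligned one the canonical N-terminal fragment and the other unassigned, without describing it as active or inactive. If neither aligns, leave both unassigned.
6. Plot the aligned band against dose, and state whether adding the other alters the trend. Summing could exaggerate canonical cleavage, whereas omission could understate it if the extra band is a modified form of the same fragment.

The curve will describe cleavage. Calling the accompanying death pyroptosis would require a separate test of its dependence on GSDMD. For this project, prepare the reference lysate first and build the dose–response curve from the band that matches it.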